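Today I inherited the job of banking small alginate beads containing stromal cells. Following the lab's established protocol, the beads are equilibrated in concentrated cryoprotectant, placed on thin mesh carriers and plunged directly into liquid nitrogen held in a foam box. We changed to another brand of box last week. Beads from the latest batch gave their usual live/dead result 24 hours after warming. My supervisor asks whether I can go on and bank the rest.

A different foam box and a single early viability reading make me stop and think about what sets the cooling rate. When vials sit inside a box in a −80 °C freezer, heat has to escape through its walls. Changing brands can then shorten cooling severalfold, and the harm may only emerge days later as poor growth, weak secretion and rising death. That is when I would record a cooling curve before committing any samples.

Our beads, however, go straight into liquid nitrogen. This is vitrification, and the box merely holds the bath. Heat passes from bead to nitrogen at a rate governed by the bead size, the carrier and the plunge, none of which has changed. A target of 1 °C/min has no place here, because we need cooling fast enough to keep ice from forming.

I therefore have no reason to distrust the routine stain or to qualify the box as a cooling device. I will keep the nitrogen topped up, time the cryoprotectant steps as written and bank the remaining beads this afternoon.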